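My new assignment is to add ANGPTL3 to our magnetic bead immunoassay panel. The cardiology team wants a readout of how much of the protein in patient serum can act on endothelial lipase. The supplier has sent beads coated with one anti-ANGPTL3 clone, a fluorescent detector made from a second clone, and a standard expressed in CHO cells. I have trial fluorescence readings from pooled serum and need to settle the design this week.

The decisive change is to put the same clone on the bead and in the detector. I will split an N-terminal monoclonal, biotinylate half for streptavidin beads and fluorescently label the rest. A monomer's single epitope is then used up by capture, whereas a trimer can still bind detector.

Beads do not rescue the supplier's design. Any two-epitope pair sees the full-length monomer that seems to predominate in serum, and I would expect it to overstate inhibitory trimer more than twofold. The mostly trimeric CHO standard would still recover nicely.

I will check that standard by blue native PAGE, then run both bead formats on Superdex 200 serum fractions. Added wild type should boost the early trimer peak, and added L124A monomer should boost the later total peak with little same-clone signal. Immunoprecipitation and a native gel will confirm that peak's identity. Purified ANGPTL3/8 needs testing too, as it might bridge my antibodies.

Monomer inactivity is inferred from mutants, and larger oligomers will also register, so I will report concentrations without claiming percentage inhibition.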